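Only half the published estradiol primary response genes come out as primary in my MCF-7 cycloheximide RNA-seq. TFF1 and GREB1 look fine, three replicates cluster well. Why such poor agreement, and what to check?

Half is unsurprising, since published lists vary with timing, MCF-7 stock and the definition of primary. With TFF1 and GREB1 behaving, your experiment probably worked. Check these in order:

1. See whether the missing genes respond to estradiol alone. If not, compare harvest times and hormone deprivation, usually three days in phenol red-free, charcoal-stripped medium.
2. Compare fold changes, because near misses at a significance cutoff shrink overlaps. Test estradiol plus cycloheximide against cycloheximide alone, and require a significant interaction before calling a gene secondary.
3. Look for genes raised by cycloheximide alone, which can mask induction. Intronic reads help here.
4. Check whether the list used cycloheximide, ER binding or nascent transcription, as these select different genes. A list from one late cycloheximide harvest may include secondary genes whose RNA caught up after an early inhibition.

For important genes still unresolved, run intronic qPCR after 40 minutes of estradiol without cycloheximide.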